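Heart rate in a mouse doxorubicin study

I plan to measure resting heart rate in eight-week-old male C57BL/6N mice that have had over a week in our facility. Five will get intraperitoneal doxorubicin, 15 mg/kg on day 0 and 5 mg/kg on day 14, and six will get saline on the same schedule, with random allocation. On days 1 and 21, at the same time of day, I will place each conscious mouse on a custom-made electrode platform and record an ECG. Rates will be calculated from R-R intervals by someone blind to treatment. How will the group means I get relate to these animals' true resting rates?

The R-R intervals should accurately give the rate during recording, so the question is whether a mouse on the platform is at rest. An undisturbed mouse at ordinary room temperature runs at roughly 450 to 550 beats per minute during daytime rest. Handling and an unfamiliar surface withdraw vagal tone and raise sympathetic drive within seconds, commonly producing 650 to 750. Recovery takes tens of minutes or longer, whereas platform recordings usually follow only a few minutes of settling. A week in the facility does not habituate mice to this procedure, and blinding and fixed timing cannot remove a bias shared by every recording.

That rise also uses up most of the available range, since the maximum is roughly 750 to 800. An offset of about 200 beats per minute is larger than a plausible treatment effect of some tens of beats, and it need not cancel between groups. A doxorubicin-treated mouse with an elevated resting rate could look identical to a control when both are near the ceiling. Conversely, a sick mouse with a blunted response to handling could appear to have resting bradycardia. Familiarity gained from one earlier session is unlikely to remove the problem by day 21.

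Both group means will therefore probably exceed the true resting rates, by roughly 150 to 250 beats per minute in controls and by a less predictable amount after doxorubicin. They should be reported as heart rates in conscious, handled mice, and their difference should not be assumed to equal the resting difference. True resting values call for home-cage telemetry, implanted one to two weeks before dosing and analysed during inactive periods. Repeated platform habituation and longer settling would reduce the bias, but would not reliably eliminate it.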